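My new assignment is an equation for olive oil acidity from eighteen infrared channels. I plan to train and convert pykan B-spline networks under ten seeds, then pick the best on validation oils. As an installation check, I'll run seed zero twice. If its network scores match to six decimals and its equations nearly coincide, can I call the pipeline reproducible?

I would be generalising from one starting point in a procedure full of either-or decisions. Such procedures can be steady where one option clearly wins, yet erratic where the options are close.

Conversion decides which function replaces each spline, and probably magnifies rounding along the way. Seed zero might be steady while my chosen seed alternates between good and useless equations, with an equally repeatable network. My claim would be too strong.

Agreement would therefore describe only those two runs. I need about six runs each of at least three seeds, including the worst and the one I'll publish, both within a session and after restarting. I'll confirm that the networks match, write each equation to disk, and check its validation accuracy and its R² against the network. Below roughly 0.5 on that fidelity measure, I'll provisionally count a failure. My report will give the coefficients, failure count and separate ranges within and between seeds.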